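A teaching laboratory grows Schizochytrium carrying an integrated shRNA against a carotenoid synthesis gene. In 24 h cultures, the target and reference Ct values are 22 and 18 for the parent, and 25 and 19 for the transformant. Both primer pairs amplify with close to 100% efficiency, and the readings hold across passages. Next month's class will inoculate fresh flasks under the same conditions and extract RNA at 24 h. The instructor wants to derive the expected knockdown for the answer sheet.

A quick comparison of the target Ct values would give an eightfold reduction, or 87.5% knockdown, and would mistake unequal sample input for silencing. The correct figure follows from how the signal arises.

1. Each PCR cycle doubles the product, so the starting amount of a transcript is proportional to 2^(−Ct).

2. That amount also depends on how much material entered the reaction. Dividing by a stable reference cancels the input, giving normalised abundance R = 2^(−(Ct_target − Ct_reference)).

3. The parent has a gap of four cycles, so R_parent = 1/16. The transformant has a gap of six, so R_shRNA = 1/64.

4. Knockdown is the fraction of transcript missing relative to the parent at the same culture age t. Thus K(t) = 1 − R_shRNA(t)/R_parent(t), and K(24) = 1 − 16/64 = 0.75.

5. Transcript abundance reflects synthesis and removal, and their balance can shift, so K belongs to the age at which it was measured. In Schizochytrium, shRNA silencing tends to be weaker by 60 to 96 h, even if the promoter's native transcript stays level. The absence of RNA-dependent RNA polymerase, which amplifies silencing, is a plausible but unproven cause. A forecast from 24 h to 96 h would therefore need a provisional reduction of about 0.20, roughly what supplying that enzyme wins back.

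6. Here the class extracts RNA at 24 h, the very age already measured. Next month's flasks are fresh cultures, so they have no additional time within a run to lose repression. No reduction applies.

7. The remaining requirement is that the strain keeps its behaviour through subculture. That is a separate property, and the passage readings already support it.

The answer sheet should give an expected knockdown of about 75%, allowing for ordinary flask and pipetting variation.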